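When tiny membrane vesicles fail to deliver fluorescent cargo to cells, it is easy to dismiss them as poor carriers. Yet one high-speed spin to clean a small preparation can remove nearly all the signal, probably because few vesicles are recovered. A routine intermediate step can throw away the evidence of success.

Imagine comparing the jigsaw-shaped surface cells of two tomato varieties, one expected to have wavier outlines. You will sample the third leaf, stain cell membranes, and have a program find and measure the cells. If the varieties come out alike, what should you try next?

Finding cells is itself a recovery step, and whatever it loses cannot contribute to a difference. The program stands in for the centrifuge, and the waviest cells for the missing vesicles. In Arabidopsis, the tool PaCeQuant can understate lobing, apparently by missing large, convoluted cells. In tomato this is only a suspicion, but it would make the wavier variety look ordinary.

You can skip a spin, but you cannot skip outlining, so check the null result with outlines of your own. Hide the variety labels, rule a diagonal across each image, and trace every complete, focused cell it touches, about 60–100 from seven or more plants per variety in each replicate. If the program missed the wavier ones, or the methods disagree about the varieties, rely on the tracings.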